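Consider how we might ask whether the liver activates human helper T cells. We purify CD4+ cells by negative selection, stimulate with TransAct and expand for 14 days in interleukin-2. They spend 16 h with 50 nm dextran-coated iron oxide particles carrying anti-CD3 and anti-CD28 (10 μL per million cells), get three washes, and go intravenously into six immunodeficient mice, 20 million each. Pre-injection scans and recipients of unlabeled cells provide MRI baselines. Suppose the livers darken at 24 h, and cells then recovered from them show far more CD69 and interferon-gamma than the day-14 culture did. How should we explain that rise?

Before crediting the liver, look at what the cells meet between your two measurements. Iron oxide tracking grew up largely around macrophages and adherent stem cells, which take up particles fairly readily, and it relies on loading leaving the cell's behavior roughly unchanged. T cells take up plain particles poorly, so antibody targeting is attractive, but the chosen receptor then matters. I might worry about signaling through CD4, except that these particles don't bind it and negative selection leaves it untouched.

They do bind CD3 and CD28, the very pair used to activate T cells. Being only 50 nm across doesn't make them inert, since multivalent particles can cluster receptors, and TransAct itself is a nanoscale reagent against the same targets. By day 14, your cells should have largely lost their initial CD69 and interferon-gamma expression while remaining ready to respond. Both rise within hours of restimulation, so 16 h is ample, and three washes will neither remove internalized particles nor undo the signaling. Recovery comes only about 40 h after labeling began, when this effect could still account for the whole rise.

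Recognition of mouse MHC or preferential retention of activated cells in the liver could add to it. However, only a small minority of cells should be xenoreactive, and retention would mainly enrich cells you had already stimulated. The darkening shows that iron arrived, possibly including iron now in Kupffer cells, and says nothing about activation.

The likeliest explanation is that labeling restimulated the cells before injection, so the rise cannot be assigned to the liver. Measure both markers after the washes and in labeled cells cultured for another 24 h. Then compare liver, spleen and blood cells from your unlabeled recipients, processed identically, to test for a liver effect. For tracking, switch to particles without stimulatory antibodies.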